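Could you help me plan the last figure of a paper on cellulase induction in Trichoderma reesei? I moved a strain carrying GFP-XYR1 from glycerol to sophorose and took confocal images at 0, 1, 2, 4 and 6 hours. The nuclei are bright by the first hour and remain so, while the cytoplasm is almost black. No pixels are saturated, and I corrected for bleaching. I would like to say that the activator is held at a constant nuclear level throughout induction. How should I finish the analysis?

That claim needs an anti-GFP Western blot matched to your imaging times. GFP resists proteolysis and can keep glowing after XYR1 has been destroyed. Free GFP also appears to cross nuclear pores poorly in this fungus, so bright nuclei in a dark cytoplasm could hide a falling amount of activator.

1. Confirm that your fusion complements the deletion strain, and compare both tag orientations, since the wrong end can impair function and dim the signal.
2. Repeat the induction. At each time, image the culture and immediately freeze biomass from the same flask. Extract it cold with protease inhibitors.
3. Load about 20 µg of protein per lane. Keep everything from the full-length fusion down to free GFP, about 27 kDa, on the membrane.
4. Include an untagged strain to identify nonspecific bands and a much smaller load of a GFP-only strain to mark the free tag. Image that strain to see whether GFP equilibrates across the nuclear envelope. Extract a stable fusion alongside to help reveal breakdown during handling.
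5. From unsaturated bands, measure the full-length signal normalized to loading. Also calculate the intact fraction, which is the full-length signal divided by the sum of all GFP-specific bands.
6. If that fraction stays high, your fluorescence curve is a reasonable proxy. If it falls, take abundance from the full-length band. Blot nuclear fractions to establish the specifically nuclear amount.
7. Compare the result with cbh1 transcripts. To test turnover, add cycloheximide, starting around 50 µM, and see whether the full-length band fades faster than the fluorescence.

Early images may instead underestimate the factor, because GFP takes roughly 30 minutes to mature. Degradation inside nuclei is inferred, and the size of the later overestimate is unknown. Until you have the blot, write that nuclear GFP fluorescence persisted and that intact XYR1 was undetermined and could have fallen.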